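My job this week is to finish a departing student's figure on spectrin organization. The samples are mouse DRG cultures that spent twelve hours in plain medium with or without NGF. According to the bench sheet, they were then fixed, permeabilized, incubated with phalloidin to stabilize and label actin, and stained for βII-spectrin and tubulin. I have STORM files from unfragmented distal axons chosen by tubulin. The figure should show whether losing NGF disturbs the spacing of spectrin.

A rushed interpretation would see an actin stabilizer on the sheet and wrongly blame low scores on drug-induced spectrin gaps. That concern arises when living axons are exposed to 10 µM jasplakinolide, which can deplete some stretches while keeping others ordered. Here the phalloidin went on after fixation, when the cells could no longer remodel their skeleton. The only live treatment was twelve hours of withdrawal, which leaves spectrin coverage unchanged. I can go ahead with the normal periodicity analysis.

The files already come from distal axons, so the weaker banding near cell bodies is not a concern. I will bin localizations every 10 nm along each axon, autocorrelate successive 1,900 nm windows, and average those curves for each axon. My score will be the peak near 190 nm minus the trough near 95 nm.

I will run this blind with identical settings, then compare fed and deprived groups using independent cultures as replicates. If the deprived group scores lower, the legend can simply say that NGF withdrawal disorders spectrin.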